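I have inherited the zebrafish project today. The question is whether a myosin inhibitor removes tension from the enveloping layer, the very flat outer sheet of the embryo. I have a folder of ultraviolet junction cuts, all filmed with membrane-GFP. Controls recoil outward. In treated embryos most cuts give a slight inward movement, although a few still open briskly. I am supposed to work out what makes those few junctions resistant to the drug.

Before I call them resistant, I need to know what the laser struck. These cells are thin enough that a nucleus could be within reach of a shot aimed at a junction. In fly amnioserosa, nuclear hits tend to accompany outward movement in tissue that otherwise moves inward. That is a correlation with no established mechanism, so I must check whether it holds in fish.

Membrane-GFP does not show nuclear damage directly. I will therefore log the brisk openings as unexplained, possibly artefacts, and repeat both conditions with H2B-mCherry added.

Pilot shots will tell me how far damage spreads. Just before each cut I will scan down through the nuclei, including the neighbours', and pick a spot beyond that distance. I also want a separate set aimed deliberately over nuclei. A labmate can score damage from stacks taken afterwards, without knowing which wounds opened.

Then I will tabulate direction against hits within each condition. If treated junctions still open with every nucleus spared, residual tension is worth pursuing. If only the hits open, I have no evidence of resistance.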